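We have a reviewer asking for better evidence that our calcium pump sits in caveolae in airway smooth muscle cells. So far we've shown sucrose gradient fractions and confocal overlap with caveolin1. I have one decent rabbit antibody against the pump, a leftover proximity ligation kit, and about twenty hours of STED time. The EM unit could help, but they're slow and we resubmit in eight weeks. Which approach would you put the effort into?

I'd put the effort into STED. Caveolae are only 60 to 80 nm across, and it addresses the resolution gap in your evidence within your deadline.

1. In weeks one and two, validate the antibody by pump siRNA and titrate it alongside a mouse caveolin1 antibody. Fix in 4% paraformaldehyde for 10 minutes, permeabilize with 0.1% saponin, and use STAR RED and Alexa Fluor 594 secondaries at about 1:200.
2. Spend four hours optimizing, with 775 nm depletion and 20 nm pixels, on flat basal membrane.
3. Use twelve hours on three independent cultures, about ten cells each. Include cavin1 knockdown, which should disperse the pump if caveolae organize it.
4. Report the fraction of pump spots within about 80 nm of a caveolin1 center, against positions randomized locally, since smooth muscle caveolae run in rows. Keep four hours for repeats. If overlap is modest, add clathrin as a third color and check that it persists away from coated pits, whose proteins can appear to overlap adjoining caveolae.

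If your pump is SERCA rather than PMCA, claim only proximity, because STED won't reliably separate caveolae from adjacent sarcoplasmic reticulum.

Ask the EM unit for a slot today anyway. Immunogold becomes the better choice if the reviewer explicitly wants ultrastructure, and it may justify an extension. Proximity ligation is your fallback if the STED signal is too dim, but it also detects abundant neighbors, so it needs knockdown and noncaveolar membrane protein controls.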